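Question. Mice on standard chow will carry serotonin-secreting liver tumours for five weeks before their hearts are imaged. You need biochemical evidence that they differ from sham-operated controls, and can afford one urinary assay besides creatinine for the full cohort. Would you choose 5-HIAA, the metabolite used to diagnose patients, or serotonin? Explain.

Model answer. The first option is a proxy, informative only if a further event follows the one of interest. Where the two come apart, true positives read as negatives. For example, drugs can deplete the parasite Theileria without slowing the white cells whose growth it drives, possibly because the survivors suffice, so screens of cell growth miss them.

Here the further event is oxidation of serotonin, which mice may bypass through glucuronidation. Their 5-HIAA can remain almost normal despite right heart valve remodelling, falsely suggesting that the model has failed.

I would choose serotonin, measuring the unconjugated form in 24-hour urine collected just before termination and comparing ln(serotonin/creatinine) between groups. Because the discrepancy is not seen everywhere, I would first try both assays on a few mice, then check in the full cohort that serotonin tracks right valve volume.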